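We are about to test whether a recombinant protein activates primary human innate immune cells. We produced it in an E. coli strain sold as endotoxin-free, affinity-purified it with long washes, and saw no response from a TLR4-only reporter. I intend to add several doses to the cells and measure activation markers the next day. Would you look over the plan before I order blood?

Your only check for immune stimulants involves a single receptor. Protein from these strains can leave TLR4 silent and still activate monocytes, probably through contaminating lipoproteins. Polymyxin B resin can greatly lower that activity, so use it first.

Dialyze against 150 mM NaCl in phosphate, pH 7.4, set the protein to 1 mg/ml and retain some untreated. After a small stability and recovery test, mix each milligram with 200 µl of resin, prewashed twice in endotoxin-free PBS, continuously for 8 hours at room temperature. Discard the beads, sterile-filter, remeasure and freeze aliquots.

Compare both samples at equal concentrations covering your doses on THP-1 NF-κB reporters carrying extra TLR4, MD2 and CD14. Low-CD14 cells can underreport these contaminants despite sensing synthetic lipopeptides well. Use 50,000 cells per 100 µl, with buffer, ultrapure LPS and lipopeptide controls, and read viable-cell fluorescence after 24 hours.

If your working dose exceeds buffer, try fresh resin or mammalian expression. Support for this recipe is thin, so check any primary-cell effect against an identically handled empty-vector preparation.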